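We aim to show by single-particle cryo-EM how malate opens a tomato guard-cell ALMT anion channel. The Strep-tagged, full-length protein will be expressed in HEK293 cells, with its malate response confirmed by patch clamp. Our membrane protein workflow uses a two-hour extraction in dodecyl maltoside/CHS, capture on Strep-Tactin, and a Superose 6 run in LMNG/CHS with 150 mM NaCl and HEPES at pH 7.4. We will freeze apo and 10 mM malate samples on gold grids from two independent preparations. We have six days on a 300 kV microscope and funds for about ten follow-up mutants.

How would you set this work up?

The main risk I see is two good maps of the same nonconducting channel. Microscope time is unlikely to be the limit, since four datasets at a day and a half each should suffice for a well-behaved dimer of roughly 120 kDa. Malate at 10 mM exceeds the protein a few hundredfold and should give useful occupancy even with an affinity of a few millimolar, which your recordings will check. Losing the membrane potential could matter, but guard-cell ALMTs of the plasma membrane generally activate on depolarization, so zero millivolts is not obviously unfavourable.

The CHS concerns me more. A typical 0.1 to 0.2% is 2 to 4 mM, comparable to all the cellular lipid in the extract and thousands of times the channel concentration. Two hours allows extensive exchange, and every later buffer supplies more CHS while removing phospholipid. Within the micelle, CHS makes up around a tenth of the molecules touching the protein, so even weak sites could fill. In a small dimeric channel, lipid at the subunit interface or in side openings to the pore may be part of the gate. A rigid, anionic sterol lodged there could hold one conformation regardless of malate, and its succinate group might even compete for a carboxylate site.

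I cannot say that this will happen in your channel. However, patch clamp in CHS-free cells would not reveal it, and two identical preparations would simply reproduce it.

I would split the first batch of cells, taking half through your standard workflow and half through a brief extraction in LMNG alone, with no CHS at any stage. If the latter gives a clean dimer peak, spend about two days comparing apo and malate samples from both, looking at pore width and lipid density. Give the remaining four days to whichever condition responds to malate, including its independent repeat, and hold the ten mutants until that comparison identifies the contacts that change.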